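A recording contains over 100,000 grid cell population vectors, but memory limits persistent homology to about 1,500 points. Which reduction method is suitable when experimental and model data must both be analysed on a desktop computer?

I'd use density-based subsampling after PCA, which keeps well-populated parts of the manifold and discards outliers. A good starting point is:

- Take one module's smoothed rates during movement (above 2.5 cm/s), using every fifth 10 ms bin.
- Keep the 15,000 most active vectors and, separately, 15,000 random ones. Z-score each set and project onto six principal components.
- Select about 1,200 points by fuzzy neighbourhood downsampling, then run Ripser up to H2.

A simpler alternative is k-means with about 1,000 centroids, which also averages out noise. Farthest-point sampling suits clean simulations but favours outliers in recordings, so it needs density filtering first.

Process both datasets identically, matching cell count and duration, because bar lengths depend on sampling. Report both selections for each, since in open-field data high activity tends to favour the recorded torus and random sampling a non-oscillating Poisson model's. Check memory use with 500 points first, since H2 costs rise steeply.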